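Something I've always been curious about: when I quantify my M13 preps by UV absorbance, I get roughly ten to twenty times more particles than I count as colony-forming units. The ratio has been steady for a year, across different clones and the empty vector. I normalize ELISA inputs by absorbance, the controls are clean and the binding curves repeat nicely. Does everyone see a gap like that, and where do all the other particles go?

Yes, that gap is normal. Ten to twenty particles per colony is well within the usual range for M13, and a ratio that holds for a year across clones and empty vector says your preps are consistent.

Most of the missing particles are probably perfectly good phage that never got counted. Absorbance measures all the DNA and coat protein in the tube, whereas a colony requires a particle to find an F pilus, deliver its DNA, establish replication and express resistance before the antibiotic acts. Each step has losses, and at any moment some cells have no usable pilus.

The remainder includes particles with damaged p3 and small clumps that score as one colony. In a phagemid system, some also carry the helper genome and so don't register on your selection plates. The absorbance conversion is itself approximate and depends on genome length, so it can contribute a constant offset.

Absorbance is a sensible way to normalize your ELISAs, since a particle can bind whether or not it goes on to infect. The distinction mainly matters for library coverage, where I'd use colony-forming units, because you only recover the clones that infect. Otherwise, carry on as you are.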